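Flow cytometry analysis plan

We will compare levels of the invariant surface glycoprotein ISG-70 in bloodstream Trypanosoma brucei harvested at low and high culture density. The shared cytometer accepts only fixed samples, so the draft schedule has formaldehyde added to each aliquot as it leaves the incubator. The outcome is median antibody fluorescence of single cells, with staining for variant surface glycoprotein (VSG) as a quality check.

We will amend the schedule so that cells are cold before fixation. Warm formaldehyde can abolish ISG-70 staining, apparently by sealing VSG over it, so both densities could read as background. Triton would not help, and the VSG check would still pass.

Each aliquot will enter five volumes of ice-cold buffer containing glucose, be washed at 4°C, and spend 10 minutes in 3% paraformaldehyde at 0°C. Only these samples will enter the density comparison. As the evidence comes from qualitative microscopy, we will first compare warm and cold fixation on our cytometer.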